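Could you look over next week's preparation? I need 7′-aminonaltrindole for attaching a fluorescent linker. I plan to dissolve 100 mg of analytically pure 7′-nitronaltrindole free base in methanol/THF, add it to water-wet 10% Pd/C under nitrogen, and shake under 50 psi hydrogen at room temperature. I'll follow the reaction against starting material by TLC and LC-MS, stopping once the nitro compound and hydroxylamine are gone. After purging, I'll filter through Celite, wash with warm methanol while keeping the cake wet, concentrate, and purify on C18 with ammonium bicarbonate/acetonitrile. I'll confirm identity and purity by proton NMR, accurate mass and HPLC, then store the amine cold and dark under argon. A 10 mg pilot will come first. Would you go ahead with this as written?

Reducing an aromatic nitro group over palladium is usually fast, so the main question is whether anything else in naltrindole reacts on the same timescale. The cyclopropylmethyl group is strained, but its ring is unactivated and should survive at room temperature. Indole reduction generally needs acid or harsher conditions. The ether bridge deserves more thought because its C5 carbon adjoins the indole and has some benzylic character. Even so, cleavage should be considerably slower than nitro reduction in a neutral mixture stopped once the intermediates are consumed.

These side reactions would also be visible. The protonated starting material, hydroxylamine and amine should appear near m/z 460, 446 and 430, respectively, whereas ring opening or indole saturation would give 432. Proton NMR would independently show whether the upfield cyclopropyl signals and the H5 singlet remain. Hydroxylamine can produce amine-like ions in the source, but chromatography should distinguish the compounds, so an incomplete reduction is unlikely to pass as finished. Azo and azoxy dimers would have distinct masses and retention times.

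The basic amine could slow the catalyst or cling to the carbon, but the hydrogen pressure and warm methanol wash are reasonable answers, and the pilot will expose poor conversion or recovery. Methanol can cause traces of N-methylation over palladium, though this is unlikely under such mild conditions and would show as a gain of 14 Da. The electron-rich aminoindole may oxidize in air, which the final HPLC check and cold, dark storage under argon adequately address. Ammonium bicarbonate could compete in the later linker coupling if retained, but it is volatile and leaves with normal thorough drying. Wet catalyst, nitrogen purging and a wet filter cake cover the principal ignition hazards.

The preparation can go ahead as written. The remaining risk is mainly a modest loss of yield, and confidence is fairly high that the pilot and planned analyses would reveal any significant side reaction before the bulk of the material is committed.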